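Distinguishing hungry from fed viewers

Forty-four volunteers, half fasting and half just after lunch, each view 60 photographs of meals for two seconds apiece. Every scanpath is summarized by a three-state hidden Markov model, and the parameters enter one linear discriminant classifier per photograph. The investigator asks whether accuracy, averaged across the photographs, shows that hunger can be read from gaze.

A quick report of one p-value could credit hunger with significance owed to lucky initialization. Averaging 60 photographs need not remove that luck, and permuting labels on fixed models never samples it. Instead, list ten or more random seeds in advance. For each, refit all models, cross-validate, and rerun the classification under roughly 2,000 permutations of the volunteers' labels. Permuted accuracy should center near 50%, and a clear excess suggests leakage. Tabulate observed accuracy, permuted accuracy and p for all seeds, describing the effect as fragile wherever their verdicts differ.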